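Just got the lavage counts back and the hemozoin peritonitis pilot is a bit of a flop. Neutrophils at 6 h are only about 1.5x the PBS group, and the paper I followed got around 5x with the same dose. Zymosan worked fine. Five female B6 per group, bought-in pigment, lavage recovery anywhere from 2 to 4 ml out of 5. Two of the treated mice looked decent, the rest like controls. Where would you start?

I'd start with whether each mouse actually got its dose. Two responders and three that look like controls suggests uneven delivery, and the zymosan result says the mice and staining are basically fine.

1. The pigment may have settled or stuck in the syringe. See whether the responders were injected first or last. Then push mock doses into tubes exactly as you dosed, dissolve them in 20 mM NaOH with 2% SDS and compare absorbance at 400 nm with a sample of well-mixed stock. Next time, bath sonicate for 10 to 15 minutes and load one syringe per mouse just before injecting 200 µl through a 25 or 26 gauge needle.

2. Lavage recovery could be blurring the result. If you used total cells recovered, recalculate as neutrophils per ml times the 5 ml instilled, and look at percent neutrophils too. If the same two mice still stand out, recovery isn't the explanation. Cold PBS with 2 mM EDTA and 30 seconds of gentle massage should get you nearer 4 ml.

3. Some injections may have gone into gut, fat or under the skin. Look for pigment in the phagocytes on any cytospins you kept, since finding it only in the responders would point to delivery. Next time, check the injection site and omentum at necropsy.

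4. Your pigment may be weaker than theirs, as crystal size and contaminants vary between preparations. This becomes the favorite if the mice all received pigment and still barely responded. Ask the authors how they made and dispersed theirs.

Check your PBS counts as well. Neutrophils should be only a few percent of cells at most, and a raised baseline from bleeding or contaminated vehicle would shrink the fold change.

Once the mock doses agree, repeat with PBS, the original dose and three times that dose, if your protocol allows, plus a couple of zymosan controls. If both doses are uniformly weak, change the pigment source before spending more mice.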